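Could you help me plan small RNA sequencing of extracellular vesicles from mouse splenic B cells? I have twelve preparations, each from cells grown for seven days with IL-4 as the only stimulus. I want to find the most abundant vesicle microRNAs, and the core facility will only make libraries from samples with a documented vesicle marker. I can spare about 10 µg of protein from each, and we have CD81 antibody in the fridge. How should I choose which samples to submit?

Select your samples with a CD9 blot. The tetraspanins you can detect in these vesicles depend on the stimulus. After a week in IL-4 alone, CD9 shows reliably, whereas CD81 needs LPS to become strong and CD63 needs LPS plus IL-4. Screening with CD81 could exclude usable samples from your sequencing.

Evidence for this is limited, so try the antibody on a pilot preparation first. Then run 10 µg per lane, non-reduced, and submit samples with CD9 above a processed medium-only control and no calnexin, provided cell lysate shows calnexin.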